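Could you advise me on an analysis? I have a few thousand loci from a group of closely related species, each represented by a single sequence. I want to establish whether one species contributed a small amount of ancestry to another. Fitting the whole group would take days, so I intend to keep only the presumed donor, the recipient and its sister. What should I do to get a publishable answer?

A quick three-species result could pass off a fragile verdict as a firm one. With single sequences, decisive bpp support for a few percent of introgression can come or go with the species and other gene flow included. Agreement among triplets offers no protection.

Start an all-species run now, on random halves of the loci. Add triplets and sets of about five that include lineages with major gene flow elsewhere. Fit the larger sets with and without those events. Claim introgression only if support survives everywhere, and otherwise report it as unresolved.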